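Anyone studying bacteriophage uptake might assume that a wash harsh enough to harm mammalian cells must clear their surfaces. But phage particles are tough. Some bound to surface sugars remain after acid treatment and are counted as having entered. An assay that defines entry by survival is only as good as its removal of outsiders.

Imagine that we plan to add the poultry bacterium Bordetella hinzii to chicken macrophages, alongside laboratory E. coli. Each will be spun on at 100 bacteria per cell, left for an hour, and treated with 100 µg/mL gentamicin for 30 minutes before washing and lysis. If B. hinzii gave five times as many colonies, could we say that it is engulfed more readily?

We would be trusting one clearing step to work equally on two things, when the hardier will leave more behind and seem to enter better. Read gentamicin for acid, and attached B. hinzii for phage. The whole excess might be sitting outside.

For this species that is only a suspicion. Its relative B. bronchiseptica, though, can need about 1 mg/mL over 30 minutes, ten times the enteric dose, while yielding just 0.01% of input from within cells. So before concluding anything, expose each full inoculum without cells to 0.1, 0.25, 0.5, 1 and 2 mg/mL for 30 minutes, wash, and plate it all. Use the lowest dose that repeatedly eliminates both organisms, and confirm any difference by inside-outside staining. If lactate dehydrogenase release shows that the isolate damages macrophages, leave out the spin as well.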